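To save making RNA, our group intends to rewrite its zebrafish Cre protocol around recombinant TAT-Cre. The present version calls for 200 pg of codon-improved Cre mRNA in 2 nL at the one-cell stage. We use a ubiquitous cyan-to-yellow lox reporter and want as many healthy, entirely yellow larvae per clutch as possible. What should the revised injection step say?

A larva becomes entirely yellow only if the reporter recombines in all its lineages, and any that escape remain cyan. The useful yield among carriers is therefore Y = H × F, where H is the healthy fraction and F is the fraction of those with no cyan left.

Copying the mRNA mass makes F tiny, because it delivers too little enzyme. Protein gives no detectable conversion at 100 pg and mainly mosaics at 0.5 ng, presumably lacking the amplification that translation provides. Near 1 ng, F is high and H matches controls, so Y is about two thirds. At 10 ng, F reaches one but H drops to about half, lowering Y.

The nominal 1 ng may understate the need by up to twofold, making the target 1–2 ng. To locate your own maximum, give siblings 0.5, 1, 2 and 5 ng or buffer. Measure H on day 1 and F on day 4, spot-checking by PCR for the unrecombined allele.

Draft the step as "Inject a calibrated 2 nL of TAT-Cre at 1 µg/µL into the cell", and finalise it with the concentration that maximises Y.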